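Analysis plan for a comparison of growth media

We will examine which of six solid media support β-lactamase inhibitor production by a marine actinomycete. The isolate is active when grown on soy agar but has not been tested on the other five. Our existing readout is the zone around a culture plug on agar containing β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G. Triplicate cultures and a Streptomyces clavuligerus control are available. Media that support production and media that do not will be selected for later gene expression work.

No medium will be classed as negative until its plugs have been tested at 0, 6 and 60 µg/mL penicillin G. Our existing readout could make reduced production look like a complete shutdown, which would undermine the expression comparison. At the low dose, partly inhibited β-lactamase probably still destroys enough penicillin to save the lawn. Agreement among triplicates and a large control zone would not exclude this error.

1. We will sample each culture on days 4, 8 and 12, because the media may shift the timing of production.

2. Each sample will supply plugs for three matched indicator plates, made with 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar. A weak producer will be included if one can be obtained.

3. A run will count only if the high-dose lawn is confluent and sterile plugs of all six media give no zones. If the lawn thins, we will titrate penicillin and adopt the highest concentration permitting even growth.

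4. Diameters will be tabulated separately by dose. Penicillin-dependent zones at both doses will count as candidate activity, and zones confined to 60 µg/mL as weaker candidate activity. Clearing without penicillin will be scored as antibiotic activity, with inhibitor status unresolved. Samples without any zone will be scored "not detected," with medium, age and doses stated.

5. Candidate activity will be confirmed if methanol extracts inhibit nitrocefin hydrolysis by cell-free indicator extract relative to a solvent control. Any attribution to clavulanic acid will require HPLC of imidazole-derivatized aqueous extracts.

6. Only media without zones at every dose and age will serve as negative conditions for the expression work.

Support for 60 µg/mL is limited, and it may not be optimal for this organism. We will therefore report whether including it changes the classification of any medium.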